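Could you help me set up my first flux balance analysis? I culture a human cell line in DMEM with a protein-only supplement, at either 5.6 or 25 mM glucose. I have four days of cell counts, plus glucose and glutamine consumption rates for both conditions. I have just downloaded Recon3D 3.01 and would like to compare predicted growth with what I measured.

Plan to patch the model first. Your medium is lipid-free, and this release has no route from real acyl-CoAs to the generic acyl groups in its phospholipids. Entering your recipe strictly gives zero growth, while leaving the default triglyceride sink open feeds the cells imaginary fat.

1. Turn off sinks and demands. Permit uptake of your ingredients and oxygen only, without altering secretion.
2. In the cytosol, introduce stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Record the equal ratio as an assumption.
3. Connect Rtotal-CoA reversibly to both Rtotal2-CoA and Rtotal3-CoA.
4. Use temporary demands to show that all four donors and the phospholipids can be produced. Avoid the linoleoyl isomer, which human cells cannot build from scratch.
5. Check that the model grows on your medium but yields neither ATP nor carbon without uptake.
6. Apply your measured consumption rates and maximise biomass in each condition. Bounds estimated from concentrations can overstate the benefit of extra glucose.

This makes growth feasible, although conclusions about lipid fluxes would need their own measurements.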